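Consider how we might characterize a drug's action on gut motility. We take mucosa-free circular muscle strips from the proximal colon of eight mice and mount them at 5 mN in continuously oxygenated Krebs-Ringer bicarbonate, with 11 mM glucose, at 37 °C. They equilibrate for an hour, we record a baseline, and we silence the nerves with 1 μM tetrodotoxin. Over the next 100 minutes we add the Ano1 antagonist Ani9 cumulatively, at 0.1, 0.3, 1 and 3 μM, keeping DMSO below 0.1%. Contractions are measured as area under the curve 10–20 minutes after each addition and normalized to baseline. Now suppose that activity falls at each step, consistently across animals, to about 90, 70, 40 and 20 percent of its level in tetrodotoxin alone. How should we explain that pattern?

I'll begin with what the transducer senses, which is force generated when calcium enters smooth muscle, mostly through L-type channels. With nerve firing blocked and the mucosa removed, the depolarization that opens those channels comes largely from interstitial cells of Cajal. These cells express Ano1 and are electrically coupled to the muscle, so blocking their chloride current should weaken contractions.

What would I see if Ani9 did nothing? No vehicle strips are described, and concentration rises with time, so rundown could look like a dose response. But it would have to remove about 80 percent of the activity in 100 minutes, consistently across eight animals. Thin, equilibrated strips in oxygenated Krebs with glucose normally keep contracting for hours, and DMSO below 0.1% does little. I might allow roughly 10 to 20 percent drift, which could account for the first step but hardly the later ones. A fading of the initial boost from tetrodotoxin is similarly unlikely to go that far.

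Could Ani9 be suppressing the muscle directly? Calcium channel block would also reduce force, and area under the curve cannot distinguish the two. However, Ani9 is a comparatively selective antagonist, and more than half the activity is gone by 1 μM. The midpoint, roughly 0.6 to 0.7 μM, is above its potency in isolated cells, but that is reasonable for a drug penetrating intact tissue. An off-target action would have to be unexpectedly potent to explain most of this curve.

I read the pattern as concentration-dependent inhibition of Ano1, most likely in interstitial cells of Cajal, withdrawing the drive behind most of the nerve-independent contraction. Time-matched vehicle strips would refine the size of the effect, and a preserved high-potassium contraction would confirm that the muscle still works. I wouldn't call the remaining 20 percent Ano1-independent, because the curve has not yet levelled off.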